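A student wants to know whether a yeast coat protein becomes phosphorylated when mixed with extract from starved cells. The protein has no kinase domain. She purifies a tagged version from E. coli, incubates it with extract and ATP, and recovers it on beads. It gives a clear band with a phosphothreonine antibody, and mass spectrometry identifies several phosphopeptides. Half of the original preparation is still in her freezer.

**1. Has she shown that the extract phosphorylated the protein?**

No. E. coli has its own kinases, which can modify a foreign protein on serine, threonine and tyrosine. Both of her methods detect phosphate regardless of when it arrived. How often this happens is unknown, so she should blot and map the frozen, untreated half, searching all three residues.

**2. Could she simply start again with phosphatase-treated protein?**

She would still need to measure what remains. Phosphate acquired in bacteria can survive treatment, so a persistent band need not be an antibody artefact. She must also remove or inhibit the phosphatase before adding extract.

**3. What would justify her conclusion?**

Using one batch, she should run reactions with and without extract and calculate from unsaturated bands:

Increase = (phospho-signal / substrate amount) with extract − (phospho-signal / substrate amount) without extract.

The increase must be reproducible and depend on ATP and kinase activity. She should map both samples together and credit the extract only with sites that appear or increase.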